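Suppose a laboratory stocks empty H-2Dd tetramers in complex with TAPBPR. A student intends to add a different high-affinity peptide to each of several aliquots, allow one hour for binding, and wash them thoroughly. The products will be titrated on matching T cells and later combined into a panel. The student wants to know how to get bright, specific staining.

Question 1. What will the student's schedule produce?

Expect tetramers that still carry TAPBPR, however thorough the wash, and need about 2.5 times as much reagent for half-maximal staining as overnight-loaded ones. This is established for only one peptide, so each new one needs checking.

Question 2. How should the aliquots be prepared?

Load overnight at 4 °C with a tenfold molar excess of peptide, which lets the chaperone wash off. Block with tenfold excess biotin for an hour at room temperature. Wash each separately with 1,000 volumes of PBS on a 100 kDa filter. Confirm by SDS-PAGE, beside a no-peptide control, that the retained material has lost its TAPBPR band, then titrate against refolded and irrelevant-peptide tetramers.

Question 3. Does a clean gel permit pooling?

It isn't sufficient, because TAPBPR acts catalytically and binds loaded H-2Dd, so traces could still exchange peptides. Offer a washed sample a different high-affinity peptide and test it on T cells specific for that peptide. Pool only if they stay unstained and the band is gone.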